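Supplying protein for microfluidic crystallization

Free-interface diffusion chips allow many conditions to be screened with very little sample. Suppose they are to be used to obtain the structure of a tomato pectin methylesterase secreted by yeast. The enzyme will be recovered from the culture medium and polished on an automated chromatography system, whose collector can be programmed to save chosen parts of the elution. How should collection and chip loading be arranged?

Program the collector to save the whole elution, and load the chips the same day. A rule that saves only the highest peak selects for abundance, and may discard the one species that forms crystals.

The cautionary example is a His-tagged bacterial protein for which, as reported, only the dimer pool crystallizes. That pool is small in fresh material and outgrows the monomer in some three days at 4 °C, yet protein kept this way is said to lose its capacity to crystallize gradually. Waiting for a richer dimer fraction can thus cost the sample. A secreted plant enzyme need not follow this pattern, so the procedure assumes no winner.

1. Separate the species by size exclusion, and use a gel to confirm which peaks contain the enzyme. Keep those pools apart, including small ones.
2. Concentrate each and load it into its own chip immediately. The low sample requirement makes even a minor pool worth screening.
3. Freeze the excess in small aliquots in liquid nitrogen. Grow crystals from a thawed aliquot before planning further work around that stock.

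These steps are a practical starting point, although they have not been shown to outperform other schemes. If they identify a dimer that is in short supply, continue as follows.

4. Establish a reproducible hit, and set replicates with fresh dimer.
5. Leave a small amount of that same preparation, unfractionated or taken from the monomer pool, at 4 °C for three days.
6. Separate it and load its dimer without delay. Use the same chip design, condition and protein concentration.
7. Compare how reliably crystals appear and how good they are, disregarding how much the peak has grown.

If the aged dimer matches the fresh, try ageing a larger portion of the methylesterase. If it falls short, start another yeast culture.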